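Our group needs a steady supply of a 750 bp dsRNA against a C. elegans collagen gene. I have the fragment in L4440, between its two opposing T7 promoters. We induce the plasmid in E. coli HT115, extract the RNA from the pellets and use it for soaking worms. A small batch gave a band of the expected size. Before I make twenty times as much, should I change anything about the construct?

Keep your construct and scale up with it. Opposing promoters are costly when transcription takes place in vitro, where polymerases probably interfere with each other. For that kind of reaction, outward-facing promoters with separate target copies give severalfold more product.

Your RNA is made inside E. coli, where that yield penalty does not appear for a fragment of this length. From about 400 bp upward, the layout you already have tends to do better, by up to roughly twofold. Recloning would be worth considering for a very short target, near 120 bp, but yours is far longer.

Confirm the insert, then grow and induce a pilot culture under the conditions you intend for production. Extract the RNA, remove DNA and single-stranded RNA with DNase and RNase T1, and purify before measuring. The mass in micrograms is A260 × 46.5 × dilution factor × sample volume in mL.

Estimate the full-length fraction on a native gel, since long targets can also give shorter duplexes. Divide the mass you need by the full-length yield per litre to set your culture volume.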